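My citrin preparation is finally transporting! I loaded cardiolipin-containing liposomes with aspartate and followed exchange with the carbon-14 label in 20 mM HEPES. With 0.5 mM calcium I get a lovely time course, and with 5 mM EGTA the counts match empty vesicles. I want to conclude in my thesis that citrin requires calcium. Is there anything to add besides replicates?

Yes, add magnesium, because replicates would only repeat the ambiguity. Without salt or divalent cations, cardiolipin vesicles appear to become unstable, and calcium restores uptake regardless of regulation. Reconstitute again with MgCl₂ and maintain about 1.5 mM free Mg²⁺, after accounting for EGTA, in both conditions and all washes. Test citrin's carrier domain alone in parallel, since any response it shows cannot come from the calcium sensor. Expect the full protein's calcium requirement to disappear. Claim regulation only if it persists with magnesium and the sensor-free construct is unaffected.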